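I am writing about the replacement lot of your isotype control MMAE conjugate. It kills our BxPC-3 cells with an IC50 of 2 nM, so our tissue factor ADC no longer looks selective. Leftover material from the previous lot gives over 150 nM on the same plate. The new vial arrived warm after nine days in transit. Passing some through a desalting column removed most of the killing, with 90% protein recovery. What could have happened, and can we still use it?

The new vial most likely contains free MMAE or a small drug-linker species. Desalting removed the killing while retaining the protein, which argues strongly against the conjugate itself or aggregates. Please don't use it as supplied. Your tissue factor ADC's selectivity is better judged against the previous lot.

The likeliest source is incomplete purification after conjugation, followed by degradation during the warm shipment. Common MMAE linkers are fairly stable in clean buffer, so I wouldn't assume heat alone did it. At a DAR of 4, 2 nM conjugate carries 8 nM payload, so just a few percent as free MMAE could explain your result. The quickest distinction is free-drug LC-MS on your vial and a retained sample of that lot. High levels in both implicate manufacture, while high levels only in yours implicate transit.

The best fix is a replacement shipped cold with a temperature logger and a free-drug result, ideally from another lot. Please send us the lot number and curves, and keep an untreated aliquot frozen.

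Meanwhile, use the old lot for key comparisons. For exploratory work, desalt the new material twice, remeasure protein, check DAR by HIC and aggregation by SEC, and use it promptly if it matches the old lot. You can also confirm specificity by blocking your ADC with a 100-fold excess of its unconjugated antibody.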